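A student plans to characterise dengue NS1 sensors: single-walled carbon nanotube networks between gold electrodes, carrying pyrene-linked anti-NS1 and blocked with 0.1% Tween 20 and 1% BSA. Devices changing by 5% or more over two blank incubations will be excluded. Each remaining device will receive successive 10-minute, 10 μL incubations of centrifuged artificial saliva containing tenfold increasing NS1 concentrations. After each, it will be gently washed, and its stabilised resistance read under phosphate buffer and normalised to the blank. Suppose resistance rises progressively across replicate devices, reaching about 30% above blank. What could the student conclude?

Since your concentrations always increase, dose is tied to the number of incubations and washes, so it is worth asking whether handling alone could produce the rise. Washing can disturb nanotube junctions or remove blocker, and saliva components can accumulate. Your blank screen puts a useful limit on this, though. Retained devices move by less than 5% over two cycles, or roughly 2.5% per cycle at worst. Over five or six concentrations, that would give about 12 to 15%, even if every device only just passed and kept drifting upwards. Such settling usually slows with repetition, so reaching 30% would require an unlikely acceleration across devices.

The sample matrix could also affect resistance through its salts, pH or mucin. However, you read the stabilised signal in the same phosphate buffer each time, which removes reversible solution effects, while centrifugation and blocking limit deposits. The saliva is also the same at every dose, so with blanks in that saliva, its contribution is already covered by the screen and the normalisation.

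You can reasonably conclude that the devices passing your screen give a concentration-dependent response to NS1 in centrifuged artificial saliva, reaching about 30% and consistent with antigen binding to the antibody. Drift is unlikely to explain more than a minor part. Describe the curve as a cumulative calibration, since bound NS1 carries over between steps, and report how many devices were excluded. Low-dose changes of only a few percent should not set your detection limit without a blank series of matching length. Claiming selectivity for NS1 would additionally take an unrelated protein or an irrelevant-antibody device, but the dose response itself stands.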